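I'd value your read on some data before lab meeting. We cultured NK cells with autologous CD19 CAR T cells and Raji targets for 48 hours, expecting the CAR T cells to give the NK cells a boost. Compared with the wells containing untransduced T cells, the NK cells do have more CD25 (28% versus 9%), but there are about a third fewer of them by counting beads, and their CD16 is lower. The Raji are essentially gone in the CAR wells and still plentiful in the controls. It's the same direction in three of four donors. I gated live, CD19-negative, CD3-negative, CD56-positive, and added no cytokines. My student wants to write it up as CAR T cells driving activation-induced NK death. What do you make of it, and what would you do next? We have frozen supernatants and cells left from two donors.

I wouldn't call this activation-induced death yet. You have fewer NK cells recovered at one time point, in three of four donors, from wells that differ in both T cell activation and remaining targets. Higher CD25 and lower CD16 fit activation, since ADAM17 sheds CD16, but neither shows death.

I'd consider these explanations, in this order:

- You may be gating NK cells out. They can pick up CD3 during contact with activated CD4 T cells. If your CAR T cells do this too, which needs checking, a CD3-negative gate would lose more NK cells in the CAR wells. They can also acquire CD19 from Raji, stick to T cells, or enlarge beyond a lymphocyte gate. Reanalyse every condition with wider scatter gates and no CD19 exclusion, and inspect doublets. Keep CD56 positive singlets that are CD3 negative or dim, excluding those as bright as T cells in the same well. Confirm the dim cells with CD16 or NKp46, since activated T cells can express CD56.
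- The controls may be supporting NK cells better. Raji provide continuing stimulation there, while the CAR wells lose their targets and expanding T cells compete for nutrients and cytokines. Compare counts with input and NK-only wells, and test whether feeding or adding 1 ng/ml IL-15 closes the gap.
- NK cells may really be dying, through Fas or because acquired CD19 makes them CAR targets. Protection by FasL blockade would support the former. Surface CD19 with loss that requires CAR T contact would suggest the latter.

Before lab meeting, do the regating, see whether each donor's gap closes, and look at NK cells in the dead gate, remembering that cells dying early may have disintegrated. Test the supernatants for IL-2, IFN-gamma, glucose and lactate. Plentiful IL-2 would explain the CD25 and argue against cytokine starvation.

I'd use the two donors' cells for a time course at 0, 6, 24 and 48 hours, with dye-labelled NK cells, counting beads, annexin V and a viability dye. Identify NK cells by their label, keeping the CD3 dim ones. Include NK cells alone, with Raji, and with each T cell type with and without Raji. If cells allow, add FasL blockade and a CAR well supernatant transfer. A fall below input and the NK-only wells, preceded by more apoptosis, would support death, which you'd then confirm in more donors.

For now, your student can say that CAR T co-culture was associated with NK activation and fewer cells in the CD3-negative NK gate.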